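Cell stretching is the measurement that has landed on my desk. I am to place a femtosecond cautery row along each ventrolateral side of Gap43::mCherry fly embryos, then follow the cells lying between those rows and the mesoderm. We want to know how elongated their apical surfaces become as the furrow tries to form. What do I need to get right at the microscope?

Depth comes first. Rows focused 2–5 μm into the tissue resist and then let go, while rows at its boundary with the vitelline membrane can hold through invagination. I'm going on people's bench experience, with no matched comparison behind it. If I aimed only roughly apically, I could mistake a release for cells actively shortening. So I'll target the boundary, refocusing as the embryo curves, and image every 15–20 s. I'll check each anchor's kymograph and end the restrained elongation curve at the first detachment or tear.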